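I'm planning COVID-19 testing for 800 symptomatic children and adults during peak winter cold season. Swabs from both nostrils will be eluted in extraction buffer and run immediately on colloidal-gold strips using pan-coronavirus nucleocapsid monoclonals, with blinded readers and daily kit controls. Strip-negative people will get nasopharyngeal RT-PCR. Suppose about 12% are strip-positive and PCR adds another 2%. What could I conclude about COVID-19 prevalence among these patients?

Let's put the counts on the board. Of 800 patients, about 96 are strip-positive, and PCR finds another 16 among the strip-negatives. Adding them gives 14%, provided that a positive strip means SARS-CoV-2.

So what do our antibodies recognise? Influenza is little concern, because its nucleoprotein is unrelated. But pan-coronavirus monoclonals are chosen to bind features shared across coronaviruses. Taking that description at face value, we should expect them to detect seasonal viruses such as OC43, 229E, NL63 and HKU1 as well. Blinded readers will see a real line, and the daily controls will pass, because the strip is working as designed.

Could that be large enough to matter? We are testing symptomatic children and adults just when those viruses peak. As a rough estimate, they could infect 5 to 15% of such patients. Even if the strip detected only half, that would give 20 to 60 positives, a substantial share of our 96. And because only strip-negative people get PCR, none of these errors would be discovered.

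We can't rescue the estimate from the 16 missed cases either. Working backwards from them requires the strip's SARS-CoV-2 sensitivity in these patients, which this design doesn't measure.

We could therefore conclude only that COVID-19 prevalence lies between about 2% and 14%, assuming the PCR is specific for SARS-CoV-2, and that 14% is probably a substantial overestimate. To get the actual figure, we should collect a PCR swab from strip-positive patients at the same visit, which adds only about 96 tests. Prevalence is then all PCR-confirmed cases divided by 800. A seasonal coronavirus panel would help explain the discordant results, and if the strip is to guide COVID-19 care, we should switch to one validated as specific for SARS-CoV-2.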